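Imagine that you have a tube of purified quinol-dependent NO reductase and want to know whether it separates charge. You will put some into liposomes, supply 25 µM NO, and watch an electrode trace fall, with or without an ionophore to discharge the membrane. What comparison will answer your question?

Divide the discharged rate by the coupled rate, with two precautions. First, try each ionophore, and its solvent, on enzyme in detergent. Modest evidence says valinomycin slows one such enzyme there and CCCP doesn't. In liposomes they stimulate it alike, so we can't claim valinomycin hides anything. Second, high NO clearly inhibits that enzyme's liposomes only when discharged, making early slopes understate the ratio. So choose an ionophore that leaves your detergent rate alone, run both traces out, and read both at the low NO concentration where your rate peaks.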